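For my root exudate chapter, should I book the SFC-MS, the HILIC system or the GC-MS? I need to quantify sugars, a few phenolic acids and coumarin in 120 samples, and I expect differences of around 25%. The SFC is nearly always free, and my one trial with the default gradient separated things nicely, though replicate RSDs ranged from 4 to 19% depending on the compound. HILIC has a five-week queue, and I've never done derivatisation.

Book the SFC-MS. It already separates your compounds, and free access lets you improve the precision. A 19% RSD would cost you power to see a 25% difference, so spend a week aiming for under 10% first.

Inject one pooled exudate six times and compare it with six separate preparations to see whether the scatter comes from the instrument or the preparation. Concentrate the samples if the poor compounds are simply weak. If they elute early, as coumarin probably does, the spray may be pulsing in the CO2-rich mobile phase. Use methanol make-up at around 0.3 mL/min. That alone may not steady it, so if retention allows, try starting the gradient a few points below the modifier percentage your first compound needs, then recheck RSDs and separation. Inject 1 to 2 µL, with only enough water to keep the sugars dissolved.

Add internal standards before preparation, ideally labelled glucose, a labelled phenolic acid and labelled coumarin. Randomise the 120 samples, run a pooled QC every eight to ten injections, and include blanks of your collection medium. Check with standards that glucose and fructose separate, since they have the same mass.

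Join the HILIC queue now as insurance and freeze spare aliquots. It is the better choice if the sugars stay imprecise, though it barely retains coumarin. GC-MS is only worth learning derivatisation for if you need to resolve many sugar isomers.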